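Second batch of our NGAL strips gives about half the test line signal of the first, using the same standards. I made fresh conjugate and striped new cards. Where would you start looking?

I'd suspect the fresh conjugate first, but a crossover will tell you in an afternoon. Run old and new conjugate on old and new cards, matched for OD, with a blank and a mid-range standard in triplicate. If you only have finished strips, swap their conjugate pads.

- If the weakness follows the conjugate, compare spectra. A lower peak means less gold, so adjust the loading, while broadening or a red tail means aggregation. A normal spectrum suggests less active antibody or leftover free antibody. Try an extra wash, then remake it, checking coupling pH and antibody concentration.
- If it follows the cards, check the capture concentration, dispensed volume, drying and membrane lot. Time the flow, since a faster membrane gives weaker lines, and restripe with a well-primed dispenser.
- If both conjugates work wet but the new strips stay weak, look for gold left in the pad, and check sugar content, drying and overlaps.
- If even the old combination now reads low, suspect the stored standards and make fresh dilutions from an untouched aliquot.

With no first-batch material left, use the control line as a rough guide: both lines fading suggests gold amount or release, while a weak test line alone suggests capture or conjugate activity. Next time, keep some desiccated strips and conjugate as references, and change one component at a time.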